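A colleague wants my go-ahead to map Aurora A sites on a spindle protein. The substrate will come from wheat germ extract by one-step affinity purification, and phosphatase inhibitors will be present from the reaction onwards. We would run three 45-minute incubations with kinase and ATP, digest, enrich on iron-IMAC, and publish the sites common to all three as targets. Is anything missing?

Losing phosphate during handling is the obvious fear, but the inhibitors address that.

I am less comfortable with using agreement between treated samples as evidence of cause. Replicates share their starting material, so they can agree on something that it brought along, and enrichment can make a very minor passenger visible.

Wheat germ extract has its own kinases. They could modify our protein during synthesis, or co-purify and act once we add ATP. Either way, we would credit Aurora A with too much.

Even substrates from bacteria can show phosphosites without added kinase, appearing in one run and vanishing in the next. Nobody has pinned down why, and labs report mixed results, so I should test our preparation before presuming anything. A single control could easily look clean by luck.

I'll add at least three incubations of the same batch with ATP alone, with identical digestion, IMAC and MS, and put them first in the queue. All tubes get β-casein before digestion for normalising peak areas. We will name a site as a target only if its signal is reproducibly higher with Aurora A, judged against replicate scatter, and print the control results beside it.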